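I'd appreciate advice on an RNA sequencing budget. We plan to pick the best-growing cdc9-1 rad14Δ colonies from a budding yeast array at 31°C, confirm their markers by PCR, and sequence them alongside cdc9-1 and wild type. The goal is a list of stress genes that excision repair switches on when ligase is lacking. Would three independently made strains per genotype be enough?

What stands out is the pairing of cdc9-1 with rad14Δ. That double mutant appears rescued yet retains its ligase at restrictive temperature. Your comparison assumes that both mutants are equally short of the enzyme. If they aren't, a quieter stress response could reflect the extra ligase, and you would credit it to the loss of repair. Independent strains can show the same retention, and marker PCR won't detect it. Do the following before paying for libraries.

1. Dissect fresh tetrads and incubate them for three to five days at 25°C or 30°C. Retest growth at 31°C and freeze each isolate you score. This corrects mistaken array calls, although it cannot tell you about protein.

2. Grow those isolates, cdc9-1 and wild type to mid-log phase at 25°C. Split each culture, and hold one part at 35°C and another at 31°C for three hours. Immunoblot for Cdc9 with a loading control. This step matters most. If the doubles have more ligase than cdc9-1, the sequencing cannot isolate the contribution of repair. If depletion is equal, carry on with the genetics, since a bypass suppressor would escape the blot.

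3. Delete RAD2 in cdc9-1. It is a cleaner test than RAD1 or RAD10, which also function in recombination. RAD2 loss does not rescue cdc9-1, so the idea that excision repair harms these cells already has evidence against it.

4. As a first attempt at tracing the rescue, return RAD14 on a plasmid, backcross, and sequence the cdc9-1 allele. A suppressor is indicated if rescue outlasts add-back and segregates apart from rad14Δ. The deletion is indicated if rescue stays linked to it and add-back abolishes it. Which of these accounts for the retained ligase hasn't been settled.

Order the libraries for your present question only if ligase stays depleted, another pathway deletion rescues and add-back undoes the rescue. If the blot shows retention, record a rescue associated with restored protein and hold the sequencing money for a redesigned comparison.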